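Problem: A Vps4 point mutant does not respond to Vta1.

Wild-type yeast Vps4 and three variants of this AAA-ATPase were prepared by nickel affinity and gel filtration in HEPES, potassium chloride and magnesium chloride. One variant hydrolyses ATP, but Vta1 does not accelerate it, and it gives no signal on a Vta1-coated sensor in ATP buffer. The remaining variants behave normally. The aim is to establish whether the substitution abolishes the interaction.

Possible cause: The proteins were isolated without nucleotide, which variants can tolerate unequally. ATP added at the assay may not reverse the consequences, and two assays on one stock share the same history.

Remedy:

1. Divide fresh cells before lysis for all four proteins, since normal-looking variants can conceal defects. Keep 1 mM ADP in every buffer for one portion, through gel filtration, and omit it for the other. Hold everything else constant.
2. Record yields by Bradford assay, because ADP absorbs ultraviolet light.
3. Divide stock ADP concentration by the dilution factor to find carryover, then match ADP across assays.
4. Measure specific activity alone and with saturating Vta1, reporting both rates and their ratio.
5. Follow association and dissociation with equal ATP in sample and running buffer.
6. Compare with identically purified wild type, using independent preparations.

Interpretation: Binding by either preparation shows that the mutant can bind. Failure in both implicates the substitution more firmly. Report both outcomes. This behaviour is documented for only one enzyme, and neither condition is known to represent the cell better.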